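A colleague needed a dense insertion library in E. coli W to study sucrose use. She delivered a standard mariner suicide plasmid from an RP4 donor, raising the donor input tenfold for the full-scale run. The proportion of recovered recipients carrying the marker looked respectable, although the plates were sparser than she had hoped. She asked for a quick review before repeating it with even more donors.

The reviewer advised against that increase. Her plasmid lacks entry exclusion, so the extra donors may have killed recipients by conjugating with them over and over. A proportion calculated among survivors would miss this. She should give the transposon a trbK cassette expressed in the recipient, which curbs further mating after delivery. She should then try both plasmids at equal and tenfold donor input, checking survival against unmated cells. Rescue by trbK would support the explanation, and total mutants recovered from each mixture should determine which she scales up.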